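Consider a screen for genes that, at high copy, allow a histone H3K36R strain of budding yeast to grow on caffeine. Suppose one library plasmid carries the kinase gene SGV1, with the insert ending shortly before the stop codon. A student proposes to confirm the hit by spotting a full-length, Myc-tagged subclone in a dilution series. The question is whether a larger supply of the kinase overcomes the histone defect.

Confirmation must use the protein named in the claim. In this background, Sgv1 suppresses when its C-terminus carries a vector-derived tail or Myc, whereas wild-type Sgv1 fails. The student's subclone would therefore confirm dosage suppression falsely.

The proper procedure is to sequence both junctions and translate into the vector to the first stop, recording residues lost and gained. The full-length, untagged gene, with native promoter and 3′ UTR, is then cloned into the same vector and spotted beside empty vector, library plasmid and tagged subclone. Rescue confined to the tailed forms is reported under those exact alleles.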